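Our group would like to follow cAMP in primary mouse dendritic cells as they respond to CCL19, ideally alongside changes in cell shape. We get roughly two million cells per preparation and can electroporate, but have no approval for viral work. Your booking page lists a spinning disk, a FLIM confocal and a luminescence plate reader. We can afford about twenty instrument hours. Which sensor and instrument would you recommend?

I'd use the FLIM confocal with an mTurquoise2-based Epac sensor from the Jalink lab, choosing a high-affinity, dark-acceptor version designed for FLIM. Lifetime is largely independent of expression level and cell thickness, which matters when cells change shape, and the same images give you outlines. Check with us before booking that excitation near 440 nm is available.

Deliver the sensor as capped, polyadenylated mRNA if you can, ideally with modified nucleosides, since dendritic cells tolerate it better than plasmid. Start with 5 to 10 µg per million cells and image 6 to 24 hours later. Plasmid nucleofection is workable, but expect lower viability. For bone marrow-derived cells, mature them overnight with about 100 ng/ml LPS to induce CCR7, and confirm that electroporated cells still migrate to CCL19. One preparation should cover an eight-well chamber at 50,000 to 100,000 cells per well, even after losses.

Image on fibronectin-coated glass at 37 °C with a 40x objective, taking a frame every 5 to 10 seconds. Record two minutes of baseline, add 100 ng/ml CCL19, and follow for 15 minutes. CCR7 couples to Gi, but that doesn't guarantee a fall, since chemokine-triggered calcium can briefly raise cAMP within seconds. Your cells may or may not do this, so image through the addition, and test any rise for calcium dependence with BAPTA-AM (20 µM, 30 minutes). A fall from resting cAMP can be hard to see, so also test cells pretreated with 1 to 5 µM forskolin, but judge shape without it, since sustained high cAMP can itself alter shape. Include buffer additions and a pertussis toxin control (100 ng/ml overnight), and finish with 25 µM forskolin plus 100 µM IBMX to establish the sensor's maximum.

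I'd allow four hours for setup, twelve for three independent preparations, and four in reserve. Check expression by flow beforehand to save instrument time.

If FLIM proves too slow or dim, or fast protrusions matter most, use the spinning disk with G-Flamp1 and a red cytosolic marker to correct for thickness. The plate reader with GloSensor is better for dose responses, but gives no shape information.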